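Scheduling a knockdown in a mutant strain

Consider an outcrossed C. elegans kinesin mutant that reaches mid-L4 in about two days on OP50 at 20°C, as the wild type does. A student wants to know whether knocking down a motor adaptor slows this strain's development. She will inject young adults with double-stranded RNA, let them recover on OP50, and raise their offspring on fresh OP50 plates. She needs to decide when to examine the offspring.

Maintenance records are a sound guide when the assay reproduces maintenance conditions. They can fail in feeding RNAi, which usually moves worms to HT115. A background mutation, such as the copper importer defect in RB2355, can be almost invisible on OP50 and cause severe delay on HT115 alone. Outcrossed lines destined for that food should be compared with an independent allele on pure lawns, since even 1% OP50 can conceal the delay.

Here the RNA arrives by needle, and both generations eat OP50. There is no change of diet to uncover anything, so the student can use her existing timing.

She should inject one group with the adaptor RNA and another with an unrelated control RNA, allow about a day for recovery, and collect eggs over a short, matched interval. Staging should start somewhat before the two-day mark and continue every few hours until the slower group reaches mid-L4. A delay that repeats across independent sets of injections can be read as an effect of the knockdown in this strain.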